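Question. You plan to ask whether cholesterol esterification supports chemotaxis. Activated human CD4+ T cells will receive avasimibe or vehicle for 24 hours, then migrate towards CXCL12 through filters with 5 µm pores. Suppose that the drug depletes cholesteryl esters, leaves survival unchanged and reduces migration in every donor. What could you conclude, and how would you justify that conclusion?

Model answer. Two outcomes would follow from one treatment, and it is tempting to make the first the cause of the second. Yet a compound with several actions can produce them independently. Consistency across donors doesn't distinguish these possibilities, because unintended actions are reproducible too.

Here, ester loss shows that the esterifying enzyme SOAT was inhibited, and survival excludes cell death. However, avasimibe also suppresses glucosylceramide synthase (GCS) under these conditions, so that plasma membranes accumulate ceramide and lose hexosylceramide. Whether this impairs migration is untested. Declaring that chemotaxis requires esterification could thus assign SOAT a function it lacks.

The defensible conclusion is that avasimibe reduces migration, with reduced GCS activity named as an alternative explanation to SOAT inhibition.

To go further, measure membrane ceramide and hexosylceramide, and repeat the assay with two more treatments. One is pactimibe, a SOAT inhibitor that leaves GCS working, at a non-toxic dose that removes a similar share of esters. The other is eliglustat or a GCS knockout. The GCS inhibitor D-PDMP is too unselective to decide the matter. Slower migration with eliglustat or knockout, but not pactimibe, would favour GCS, and slowing with both would suggest that both pathways contribute. Slowing with pactimibe only, with normal sphingolipids, would support the claim about esterification.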